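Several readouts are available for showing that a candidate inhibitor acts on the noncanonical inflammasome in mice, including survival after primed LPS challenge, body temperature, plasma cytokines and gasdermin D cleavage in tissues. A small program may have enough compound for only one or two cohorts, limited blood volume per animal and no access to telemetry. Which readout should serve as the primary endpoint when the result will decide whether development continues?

I would use survival to a predefined humane endpoint, because it needs no blood or telemetry and reflects caspase-11 at the right LPS dose. At moderate doses, a TLR4 blocker can pass too.

Prime with poly(I:C), typically 10 mg/kg intraperitoneally, and challenge six to seven hours later with LPS in PBS. Colonies and lots vary, so pilot around 25 mg/kg for the lowest dose that reliably brings Tlr4 knockouts to endpoint while Casp11 knockouts keep an advantage. Give compound after priming, to both wild types and Tlr4 knockouts, and follow beyond 48 hours. Perhaps only a quarter will be rescued, so size the arms from pilot survival times, randomize and score blind. Include Casp11 knockouts, which cost no compound, and confirm exposure first so a negative result is interpretable.

Add rectal temperatures and one small bleed at 90 minutes for TNF, which a selective inhibitor should largely spare. Spend any second cohort on tissue gasdermin D cleavage, which becomes the better primary endpoint if exposure is too brief to protect, no LPS dose qualifies, or compound is too scarce to power survival.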